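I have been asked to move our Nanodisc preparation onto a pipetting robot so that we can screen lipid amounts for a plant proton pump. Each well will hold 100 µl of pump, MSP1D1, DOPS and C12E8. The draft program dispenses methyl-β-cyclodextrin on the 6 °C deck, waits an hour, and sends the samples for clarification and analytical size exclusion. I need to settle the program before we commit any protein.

The usual choice is a chilled deck throughout, but that could make every lipid ratio look poor. DOPS stays fluid at 6 °C, yet cyclodextrin produces fewer, more heterogeneous discs in the cold. Presumably the detergent disappears before the lipids have time to redistribute. I cannot rely on the long wait to compensate.

What I need most is a heated position. I will bring the plate to 30 °C, allow 5 minutes of prewarming, and dispense one mole of cyclodextrin per mole of total detergent, counting what arrives with the lipid. Each well gets a single addition and immediate mixing. Ten minutes should suffice at this volume. Only then will I cool the samples, ultracentrifuge them and inject them.

I will rank wells by peak height and width at 280 nm, because tryptophan fluorescence shifts with temperature and detergent. The benefit is established for empty discs, and our pump may dislike warmth. I will therefore test an aliquot first and, if necessary, use the lowest temperature that preserves both activity and a sharp peak.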